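Sorting by one property lumps together everything that matches in that property. In plant gene replacement, DNA inserted at the wrong site can yield the same PCR junction as a true replacement. The band cannot distinguish them, so candidates are confirmed through their offspring.

In template-switching assays, a copying enzyme may hop onto a second copy of its original template and make a product as long as the intended one. Sequencing reveals the mixture inside the band. Both problems yield to a different kind of evidence.

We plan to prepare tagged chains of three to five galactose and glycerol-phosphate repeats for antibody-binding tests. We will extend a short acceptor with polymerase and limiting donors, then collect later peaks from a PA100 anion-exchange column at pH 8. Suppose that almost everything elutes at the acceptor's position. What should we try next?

Fractions are being named by position alone, which hides any species that overlap. Like the mixed band, the acceptor fraction may hold several things, including the chains we want. Discarding it could waste a successful synthesis, and forcing the reaction could overshoot.

Galactose lowers retention on this column while glycerol-phosphate raises it, so five repeats can elute almost with the starting material. Proceed as follows.

1. Keep the apparent acceptor fraction, since a shallower gradient may not resolve it.
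2. Mix an aliquot of the reaction with an equal volume of 2 M sucrose, and run a 25% polyacrylamide gel beside unreacted acceptor.
3. Image any fluorescence, then stain with Alcian blue and silver.
4. For defined lengths, alternate mutants having one working transferase domain, filtering out enzyme between steps. Use HPLC to follow each single transfer.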